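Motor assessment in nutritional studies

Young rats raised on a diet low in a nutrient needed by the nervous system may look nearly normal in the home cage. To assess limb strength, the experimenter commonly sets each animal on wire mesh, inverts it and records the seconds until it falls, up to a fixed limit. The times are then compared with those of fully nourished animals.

Mesh lets a weak animal rest on hooked hind feet, sometimes helped by its tail, so normal times cannot exclude substantial impairment. Record these supports and time spent moving. Then suspend each rat by its forepaws from a rod too narrow to walk on, above cushioning, for three one-minute trials. Note fall time, whether the hind feet come up and whether it travels. Reaching a support counts as success. The rod removes easy holds, although it also taxes coordination. The procedure comes from limited work in mice, so adjust the diameter until most practiced controls manage it.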